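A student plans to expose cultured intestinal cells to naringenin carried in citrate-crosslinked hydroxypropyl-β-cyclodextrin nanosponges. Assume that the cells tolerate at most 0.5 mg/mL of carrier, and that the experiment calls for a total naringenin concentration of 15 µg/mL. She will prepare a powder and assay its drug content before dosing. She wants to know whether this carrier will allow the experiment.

Ethanol soaking with filtration loads this network about tenfold better than freeze-drying a water supernatant.

**1. What loading does she need?** She needs 100 × 15 / 500, or 3% of carrier mass.

**2. Would the aqueous route suffice?** It would not. At roughly 0.5% loading, her dose would bring about 3 mg/mL of carrier.

**3. What should she do?** Ethanol gives roughly 5%, requiring only about 0.3 mg/mL. She should soak the polymer in ethanolic naringenin, filter, dry the solid, and dose according to its assay.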